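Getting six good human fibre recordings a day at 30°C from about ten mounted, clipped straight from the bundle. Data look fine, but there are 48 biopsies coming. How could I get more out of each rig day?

Six from ten can probably be improved, even at 30°C. If the other four mostly tear at the clips, I'd fix the fibre ends with glutaraldehyde before clipping. Cross-linked ends can't contract and hold much better.

With the fibre in cold rigor solution, apply a tiny amount of about 5% glutaraldehyde, coloured with toluidine blue, to the last 0.5 mm of each end. Rinse well, return to relaxing solution and clip on the fixed parts. Use separate tools and fume extraction, and count only the unfixed segment as fibre length. Activate once at 15°C, then relax and reset sarcomere length before warming. Prepared this way, nine in ten fibres, slow or IIA, may last through a few minutes of isometric activation. Don't count on that for slack tests or force-velocity work, since large length changes do more damage.

There are also a few ways to save fibres and rig time:

- If force fades over repeated contractions, activate at 1 to 5°C, jump to 30°C for a few seconds to record, then relax cold.
- Dissect and clip the day's fibres in advance, keeping them in relaxing solution on ice, or have a colleague prepare while you record.
- Reject nicked or unevenly striated fibres before running the full protocol.
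- Freeze recorded fibres individually and type them in batches.

Compare fixed and unfixed fibres on spare tissue first, then settle the method before biopsy one, because firmer ends can change stiffness and kinetics. At twelve recordings per biopsy, going from six to eight a day would save 24 rig days.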